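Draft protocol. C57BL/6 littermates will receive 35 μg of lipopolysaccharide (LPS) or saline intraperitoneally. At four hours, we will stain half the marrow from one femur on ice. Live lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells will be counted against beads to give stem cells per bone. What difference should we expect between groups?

Comments. Neutrophils leaving the marrow would distort percentages, but your absolute bead counts avoid that.

My concern is that cells contribute only if their signal survives the treatment. Where responding abolishes the signal, responders go unrecorded. Whole-well oxidant assays understate the response of inflamed macrophages in this way, because those that rupture stop contributing.

Your cells can drop out while perfectly intact, because LPS sharply reduces their CD201 within four hours. Expect a lower count that looks like depletion. Conventionally gated numbers stay level at this time, dose and strain, though the evidence is limited. Please make CD201 an outcome instead of an entry requirement.

1. Add Sca-1, and gate live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells identically in both groups.
2. Calculate cells per bone from that gate, overlaying Sca-1 and c-Kit intensities to check for shifts.
3. Report CD201 intensity and positive and negative counts separately, setting the boundary with a fluorescence-minus-one control.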